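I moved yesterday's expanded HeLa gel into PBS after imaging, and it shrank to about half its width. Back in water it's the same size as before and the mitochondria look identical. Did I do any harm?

No, that is normal and you almost certainly did no harm. The gel swells in water because its negatively charged polymer chains repel one another and their counterions draw water in. The salt in PBS suppresses this, so a fourfold gel typically drops to about twofold, and washing the salt out reverses it. The labels are anchored to the network and move with it. Recovering the same size and mitochondrial appearance is just what you would hope to see.

PBS is actually the better place to keep it, since the smaller gel is easier to handle and fluorescence generally lasts better in buffer. Store it covered with liquid, in the dark at 4 °C.

Before the next session, give it three or so washes of about 20 minutes in plenty of deionised water, until the size stops changing. Measure the width each time you image, because a little leftover salt lowers the expansion factor, then carry on as before.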